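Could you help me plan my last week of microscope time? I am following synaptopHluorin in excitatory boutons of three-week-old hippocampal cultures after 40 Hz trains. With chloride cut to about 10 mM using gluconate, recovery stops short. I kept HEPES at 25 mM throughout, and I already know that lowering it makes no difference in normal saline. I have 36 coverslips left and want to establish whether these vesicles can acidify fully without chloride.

Divide those coverslips among chloride, gluconate and non-buffering methanesulfonate, each at 5 and 25 mM HEPES. Your earlier HEPES check does not carry over, because trapped buffer starts to determine final pH when chloride is low. More repeats of your matched pair cannot reveal that.

In each group, fit the plateau and measure acidification speed during a rapid post-train acid quench. I would expect complete but slow acidification with methanesulfonate or low-HEPES gluconate, though the evidence is slim. If you see that, credit chloride with faster acidification and describe the shortfall as buffer-dependent.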